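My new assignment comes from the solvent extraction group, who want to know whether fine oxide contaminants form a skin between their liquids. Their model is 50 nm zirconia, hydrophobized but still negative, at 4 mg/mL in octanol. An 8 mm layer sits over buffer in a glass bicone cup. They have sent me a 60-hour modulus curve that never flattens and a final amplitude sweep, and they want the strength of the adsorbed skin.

I should measure how water affects settling, and test adsorption separately, before quoting any strength. The interface is probably negative and may repel this zirconia. Yet as the octanol takes up water, the particles could aggregate and land there anyway, and the bicone would register the accumulating bed as an ever stronger skin.

A slow Stokes velocity for 50 nm particles would not reassure me, because it ignores aggregates. Nor would a repeat in presaturated liquids, which delivers the suspected destabilizer at time zero and might increase the artifact.

First comes the test that decides the most. I'll fill glass vessels to 8 mm with dispersions in dry, partly wet and saturated octanol, and set up a fourth with the dry dispersion over buffer. Throughout 60 hours I'll photograph the haze and assay the supernatant.

Second, I'll turn the losses into monolayers using N ≈ ΔcH/(0.6ρd). Here Δc is the mass concentration lost, H is oil depth, ρ is particle density and d is diameter. Taking 5,800 kg/m³ for zirconia, a 10% loss would make roughly 18 layers, so even modest losses matter.

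Third, if water accelerates settling, I'll rerun with dried octanol and use only the stretch before appreciable deposition. If their amplitude sweep was taken on sediment, I won't present it as a skin property.

Fourth, I'll measure pendant drop tensions at several pH values alongside particle-free blanks, with positive zirconia as a control if available. A fall supports adsorption once I exclude impurities, although no change could still conceal sparse coverage.

Finally, if haze and unchanged tension accompany their endless rise, I'll report probable sedimentation with no evidence of spontaneous adsorption. That would not cover their mixers, where agitation could force particles onto droplets. The reasoning comes from indirect evidence on silica in octanol, so my own vessels must set the time limit for zirconia.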